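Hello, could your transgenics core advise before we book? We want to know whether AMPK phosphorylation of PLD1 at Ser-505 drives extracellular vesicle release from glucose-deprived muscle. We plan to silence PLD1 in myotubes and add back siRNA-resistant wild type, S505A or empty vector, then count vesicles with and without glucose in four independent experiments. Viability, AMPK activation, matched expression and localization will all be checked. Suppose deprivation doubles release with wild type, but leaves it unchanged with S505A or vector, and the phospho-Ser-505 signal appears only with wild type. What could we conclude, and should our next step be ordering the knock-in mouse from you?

In the proposed result, S505A behaves exactly like empty vector. That is what I would expect if phosphorylation were the switch, but also if the substitution had simply broken the enzyme.

Several other explanations are already covered. Rescue by wild type argues against an off-target siRNA effect, the viability measurements address debris from dying cells, and matched expression and localization exclude an absent or misplaced protein. Four independent experiments should reasonably resolve a consistent doubling. The missing phospho-signal in S505A supports the antibody's specificity, but it would be missing whether or not the mutant could work.

An alanine substitution is interpretable when the serine serves only as a phosphate acceptor and the unmodified protein is otherwise unaffected. Nothing here establishes that. Ser-505 lies not far in sequence from the first catalytic HKD motif, and its hydroxyl could matter to local structure. An inactive PLD1 can be expressed and targeted normally. Normal release in glucose would not reassure me either, unless vector cells fell below both rescued groups, since basal release may not need PLD1.

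So the result would show that deprivation-induced release requires PLD1 and something about Ser-505. It would be consistent with AMPK acting there, although AMPK activation alongside phosphorylation does not identify the kinase. A knock-in would carry the same ambiguity into an animal, after many months of breeding.

I would hold the mouse order and first compare the lipase activity of wild type, S505A and vector in the silenced myotubes, using transphosphatidylation at baseline, after deprivation, and with a stimulus that acts through another route, such as phorbol ester. If S505A retains basal and phorbol-stimulated activity but loses the deprivation response, the regulatory reading is well supported, and I would order the mouse once AMPK knockdown also removes the phosphorylation and extra release. If it does not, the kinase needs identifying first. If S505A is broadly inactive, I would not order that allele, and would look for a substitution that preserves catalysis.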